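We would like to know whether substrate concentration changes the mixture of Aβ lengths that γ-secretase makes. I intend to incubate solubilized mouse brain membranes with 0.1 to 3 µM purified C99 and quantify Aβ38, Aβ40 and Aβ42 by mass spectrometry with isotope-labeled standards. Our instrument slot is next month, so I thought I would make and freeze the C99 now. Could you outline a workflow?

Move the purification to the day of the reactions if you can. In one γ-secretase system read by AlphaScreen, frozen human C99 is described as giving low-substrate signals that scatter and fail to dilute proportionally, particularly after more than a week at −80°C. Activity at saturation stays high, so a trial at 3 µM would miss it. The cause is unsettled, and mass spectrometry may or may not be affected. However, unreliable low points could look like the very change in product mixture that you are seeking. Labeled standards correct for recovery and ionization, but they cannot show that the reactions were reproducible.

1. Book the purification and incubations just ahead of your slot, and start the whole concentration series as soon as the C99 is ready.
2. If you must freeze it, run a pilot shortly before the main experiment. Prepare three independent reactions at 0.1 µM, together with blanks containing a γ-secretase inhibitor.
3. Make three twofold dilutions of each reaction. Add a fixed amount of labeled standard after diluting, so that the ratio of product to standard should halve at each step.
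4. Prepare calibrators with the same C99 and detergent content as each dilution. Establish the linear range for each peptide on your instrument, and scale up the pilot if the scarcer peptides would fall below it.
5. Subtract the blanks and multiply each concentration by its dilution factor. Assess the peptides individually, since a ratio can hide errors that they share.
6. Pass the stock only if the independent reactions agree and the corrected values are the same across dilutions within replicate error.

With a pass, collect the profiles and confirm them once with fresh C99 before claiming a concentration effect. With a failure, make new C99 and use it that day.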